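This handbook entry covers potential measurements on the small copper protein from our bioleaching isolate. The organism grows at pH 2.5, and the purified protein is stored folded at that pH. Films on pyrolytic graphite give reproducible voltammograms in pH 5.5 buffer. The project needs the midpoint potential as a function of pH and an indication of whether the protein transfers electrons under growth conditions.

Assume that acidifying a film may be irreversible. A protein that stores well in acid can still be inactivated there on an electrode, so establish the range separately for every protein and surface.

1. Finish essential measurements at pH 5.5 first, because you may not get the signal back.
2. Work downward by half units, using a fresh film at each value so that damage cannot carry over. Return every film to 5.5.
3. Calculate recovery = final peak area / initial peak area, subtracting both baselines. Compare it with a control given identical exchanges at 5.5. This is the deciding test, since it separates acid damage from handling losses.
4. Discard unrecovered films. Report no midpoint from a collapsed wave, which may not represent native protein.
5. Record circular dichroism and visible absorption in solution at the failing pH to check the fold and copper site. Repeat the voltammetry beneath a dialysis membrane to retain protein, and add 200 mM NaCl to test for reversible electrostatic effects. Lasting loss despite normal spectra implicates the surface.
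6. Use surface infrared spectroscopy to see whether protein remains. A retained but shifted amide I band suggests altered protein. Reorientation can also shift bands, so read them together with the voltammetry.
7. Below the limit, try preincubating with an equimolar redox partner that tolerates the surface. Trap both under the membrane and scan near 2 mV/s, since fast scans can hide mediated transfer.
8. Run each protein alone, a non-partner and a redox-inactive variant to verify the origin of any new peak. Its position depends on kinetics, so never report it as a midpoint.

Structural change on the surface is a probable explanation with limited support, and spectra of dried films on gold may not represent wet graphite. Some proteins are unaffected, so rely on your own recovery measurements.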